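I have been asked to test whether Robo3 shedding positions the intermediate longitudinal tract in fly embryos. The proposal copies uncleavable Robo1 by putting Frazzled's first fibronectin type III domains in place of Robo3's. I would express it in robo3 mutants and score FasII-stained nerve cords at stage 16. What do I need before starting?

The design comes from Robo1, but my receptor is Robo3. In culture, this chimera's cleavage pattern is unchanged and its RPTP69d binding becomes undetectable, so misplaced tracts wouldn't implicate shedding. RPTP69d also stops increasing its surface level.

I'll map the cut and compare small nearby deletions with wild type in cells, with and without RPTP69d, using medium and lysate blots, co-immunoprecipitation, and surface-biotinylated Robo3 over input. If a deletion reduces release while preserving binding and the surface increase, I'll make that fly instead and recheck cleavage in its nerve cord.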